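This method is for reading phospho-specific antibody signals from myosin light chain (MLC) mutated at T18 or S19. In thrombin-stimulated porcine endothelial cells overexpressing human MYL12B, the pT18+pS19 antibody (Cell Signaling #3674) detects the S19A mutant on immunoblots. Trusting its label therefore means counting two phosphates where there is only one. Introduced wild type also gives a band, while T18A and T18A/S19A do not, although endogenous MLC can contribute a band in any lane.

The S19A band appears because the mutant is still phosphorylated at T18, and on blots that single phosphate is enough for the antibody to bind it.

Validation on native lysates misses this, since there the antibody picks out the di-phosphorylated form. Binding might depend mainly on pT18, with native mono-phosphorylated MLC mostly carrying pS19, or the substituted alanine might itself permit binding. The antibody also barely stains S19A in formaldehyde-fixed cells, for unknown reasons, so absent staining does not establish absent T18 phosphorylation.

Count phosphates on Phos-tag gels, which separate forms that run together in ordinary SDS-PAGE. One recipe uses 3.5 μg protein per lane on 10% polyacrylamide containing 30 μM Phos-tag and 60 μM MnCl2. Soak the gel for 30 minutes in transfer buffer with 2 mM EDTA, then for 15 minutes without EDTA. After transfer, fix the membrane for 45 minutes in PBS with 0.5% formaldehyde. Probe parallel blots with #3674 and a total-MLC antibody, each at 1:2,000 in Can-Get-Signal enhancer for 60–90 minutes. From bottom to top, the bands carry zero, one and two phosphates.

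To check your antibody, run stimulated wild-type, S19A and T18A/S19A lysates on both gel types, with a vector control to identify endogenous MLC. Report an S19A signal that runs at the one-phosphate position and vanishes in the double mutant as pT18 alone. If S19A gives no signal, confirm on the total-MLC Phos-tag blot that it was phosphorylated before calling the antibody specific.

The pattern is established for fixed membranes probed with enhancer, and it requires conditions that phosphorylate T18. With other antibodies, substitutions, isoforms, cells, stimuli or blotting conditions, include the same controls, and check immunofluorescence separately.

For following native MLC di-phosphorylation after thrombin in these endothelial cells, ordinary phospho-antibody blots are adequate and give time courses similar to Phos-tag. For site mutants, run a Phos-tag gel by default before calling any band di-phosphorylated.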